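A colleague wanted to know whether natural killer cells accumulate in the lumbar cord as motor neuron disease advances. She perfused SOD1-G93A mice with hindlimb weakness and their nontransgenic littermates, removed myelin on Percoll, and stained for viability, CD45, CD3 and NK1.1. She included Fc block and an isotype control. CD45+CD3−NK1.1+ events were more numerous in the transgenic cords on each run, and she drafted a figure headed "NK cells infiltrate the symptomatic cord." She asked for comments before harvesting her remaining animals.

The heading claims more than this panel can show. In symptomatic SOD1-G93A cord, microglia and CD45-high F4/80+ myeloid cells can be NK1.1-positive, and both pass her gate. Microglia upregulate Klrb1c, which encodes NK1.1, so the antibody is probably finding its proper target. Fc block, isotypes and repeat runs cannot expose that. Because the myeloid contribution grows with disease, it could account for her whole difference, with no rise in innate lymphoid cells of any kind.

She should handle the remaining cords as follows.

1. Add CX3CR1, CD11b, F4/80, NKp46, CD49b and CD49a to the panel.
2. Before looking at NK1.1, divide live cells into CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes.
3. Check both CD45-high gates for F4/80+ myeloid cells. Avoid a blanket CD11b exclusion, which would remove mature NK cells.
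4. Score NK1.1 against each compartment's own background.
5. Count only nonmyeloid CD3−NK1.1+NKp46+CD49b+ events as NK cells. Distinguish type 1 innate lymphoid cells with CD49a, and tally CD3+NK1.1+ presumptive NKT cells separately.
6. Multiply each compartment's total by its NK1.1+ fraction. Divide its transgenic-minus-control difference by the total difference to find its share of the rise.
7. Backgate the original events onto CD45 versus CX3CR1, measure Klrb1c in sorted myeloid cells, and stain sections for NKp46 with spleen as a positive control.

The evidence for myeloid NK1.1 is limited, and some labs do report NK infiltration, so her own tissue must decide. True accumulation should survive myeloid exclusion and appear in sections, although meningeal or NKp46-low cells could be missed.

For now, her legend should read: "CD45+CD3−NK1.1+ cells increased in symptomatic cord. This gate does not separate NK cells from NK1.1-expressing microglia, macrophages or other innate lymphoid cells."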